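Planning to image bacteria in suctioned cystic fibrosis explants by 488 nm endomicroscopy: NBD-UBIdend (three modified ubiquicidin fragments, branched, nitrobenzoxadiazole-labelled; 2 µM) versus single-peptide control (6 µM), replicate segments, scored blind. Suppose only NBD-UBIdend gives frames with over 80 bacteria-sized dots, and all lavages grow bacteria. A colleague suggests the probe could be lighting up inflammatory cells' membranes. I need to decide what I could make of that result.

The colleague's suggestion has a physical basis. NBD brightens in any hydrophobic environment, and cystic fibrosis lungs are rich in neutrophils. However, cationic ubiquicidin fragments favour anionic bacterial surfaces over the largely neutral, cholesterol-rich outer face of host membranes. Stained neutrophils or macrophages would also appear as objects roughly 10–20 µm across. To explain the result, host material would have to yield more than 80 separate bacteria-sized dots per frame. Dead-cell fragments and granules could contribute some, but are less likely to dominate than bacteria in lungs this heavily infected.

The peptide's charge could also make it bind extracellular DNA and mucin, or form aggregates with them. Suction reduces that material without eliminating it. Such binding should mostly sequester probe or give strands and haze, and a hydrated polymer should brighten NBD less than a membrane does. Lost sensitivity is therefore more likely than abundant false dots.

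The control deserves attention too. At 6 µM it matches the number of peptide units, and its negative frames argue against tissue autofluorescence, the delivery fluid or suction damage as sources of dots. However, a single peptide binds less avidly and may be degraded faster by neutrophil proteases, so its failure cannot by itself prove that the branched probe is specific. Likewise, uniformly positive lavages establish that bacteria are present but provide no uninfected comparison.

The result would most reasonably mean that NBD-UBIdend detects bacteria in these explants under conditions where the single peptide does not. Inflammatory cell membranes are an unlikely explanation for that many dots of that size. The result would not establish diagnostic specificity, species, viability or the identity of every dot. If dot-level identification is needed, probe-stained lavage can be examined at higher resolution with bacterial and host-cell counterstains, but the planned comparison is sound.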